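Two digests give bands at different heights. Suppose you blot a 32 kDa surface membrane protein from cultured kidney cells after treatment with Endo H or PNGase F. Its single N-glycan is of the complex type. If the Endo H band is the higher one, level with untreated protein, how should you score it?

Most people would first read this as an uncleaved glycan, and here they would be right. A different reading is needed when Endo H does cut, leaving one GlcNAc. That product can run just above the PNGase F product, on limited evidence from fly rhodopsin. But Endo H does not cleave complex glycans, and your band has not moved from the untreated position, so there is no one-sugar product to consider. You need no extra resolution check. Score the protein as Endo H-resistant, with its glycan intact in that lane.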